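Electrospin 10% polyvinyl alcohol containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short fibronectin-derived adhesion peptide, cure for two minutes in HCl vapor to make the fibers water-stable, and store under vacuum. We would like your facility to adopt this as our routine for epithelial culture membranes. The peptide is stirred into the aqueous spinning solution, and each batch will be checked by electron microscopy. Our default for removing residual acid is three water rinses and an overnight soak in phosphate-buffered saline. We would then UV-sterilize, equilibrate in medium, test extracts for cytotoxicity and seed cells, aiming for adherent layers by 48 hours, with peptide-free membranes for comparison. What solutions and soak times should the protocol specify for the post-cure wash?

The acid should be easy to remove. HCl leaves fibers this thin very quickly, and although the poly(acrylic acid) will consume some buffer, excess PBS overnight should cover that. Leftover glutaraldehyde is more troublesome, but glycine can quench it, and your extract test would pick up toxic leachate.

But if the wash removes small molecules so well, what keeps the peptide in? It's only stirred into the solution. The cure forms acetals between glutaraldehyde and PVA hydroxyls, which stabilizes the fibers without necessarily attaching the peptide. Glutaraldehyde is in large excess and could catch a peptide amine, but the poly(acrylic acid) makes the mixture acidic, and HCl vapor makes it more so. Those amines will be mostly protonated, and any simple imines that form can hydrolyze in water. Some peptide may attach, but I wouldn't count on it.

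Could it just stay trapped? A short peptide is around a nanometer across, and crosslinked PVA swells in water. With only a few hundred nanometers to travel, even diffusion ten thousand times slower than in water would let it out in seconds to minutes. So I'd expect much of the unbound peptide to be gone before seeding, and a shorter wash would only postpone the loss until the medium goes on. Electron microscopy and cytotoxicity testing would both miss this, while the peptide-free comparison might show no benefit without telling us why.

The peptide therefore needs a stable bond, and your poly(acrylic acid) offers carboxyls for attaching it after curing, provided it has a free amine outside its binding motif.

I'd spin without peptide, then specify three five-minute water rinses, an hour in 0.1 M glycine in PBS at pH 7.4, and three ten-minute water rinses to clear the glycine. Next, activate with EDC/sulfo-NHS in MES at pH 5.5 to 6 for fifteen minutes, rinse briefly, and couple the peptide in PBS for two hours. Finish with three rinses and your overnight PBS soak. Before we adopt this as routine, let's measure the peptide retained on one batch after washing, UV and equilibration in medium.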